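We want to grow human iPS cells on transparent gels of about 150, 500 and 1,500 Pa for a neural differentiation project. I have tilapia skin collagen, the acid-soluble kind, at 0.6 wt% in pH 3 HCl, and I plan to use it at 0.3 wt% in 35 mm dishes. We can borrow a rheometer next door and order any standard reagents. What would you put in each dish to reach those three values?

Use EDC and NHS at a fixed 10:1 molar ratio, added straight to the acidic collagen with no neutralizing buffer. The common 2:1 or 1:1 mixtures make stiffness difficult to tune, and neutralizing invites fibrils that spoil transparency.

Your three gels need final EDC/NHS concentrations of 22/2.2, 37/3.7 and 100/10 mM. Do not bother screening down to 10 mM EDC, which yields a thin, unstable gel. Going above 100 mM will not weaken the gels, but it adds little stiffness.

Prepare fresh crosslinker solutions at twice those concentrations in water, with the same NaCl in each. Combine each with an equal volume of collagen, both ice-cold, and shake about 20 times. Spin for one minute at 1,000 rpm and 4 °C, return to ice, and quickly dispense 2 mL per dish. After a night at 25 °C, rinse through six changes of PBS lasting 40 minutes apiece.

The middle recipe is an interpolation, and your lot may differ, so test spare gels at 37 °C after 24 hours and adjust both reagents together. Coat with vitronectin before seeding.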